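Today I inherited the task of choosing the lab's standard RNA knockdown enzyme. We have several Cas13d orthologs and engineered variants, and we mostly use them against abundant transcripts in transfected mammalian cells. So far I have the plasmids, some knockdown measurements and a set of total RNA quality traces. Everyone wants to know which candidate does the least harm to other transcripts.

What would count as evidence of harm? Sorting the traces by ribosomal breakdown would be quick, but the order could come out backwards. An enzyme such as DjCas13d can preserve rRNA while hundreds of genes change, and a cleaner one such as hfCas13d sometimes fragments it. I therefore won't eliminate anything on that basis. Nor will I trust depletion of the Cas13 protein, which follows transcriptome effects poorly.

A bystander fluorescent reporter is the better gauge. Every candidate goes into one reporter backbone, with its native direct repeat and a shared spacer against our most abundant target. Each also gets a non-targeting control, with at least three replicates of both. At 48 hours I'll record knockdown and background-corrected fluorescence, then express the targeting signal as a fraction of that enzyme's control. Among equally effective enzymes, the fraction nearest one wins, provided the enzyme-by-guide ANOVA interaction supports the difference and a tag blot rules out excess protein in the loser.

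Validation is still sparse, so a close call needs RNA-seq. Weak targets may not separate the candidates, and viral delivery would need its own test.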